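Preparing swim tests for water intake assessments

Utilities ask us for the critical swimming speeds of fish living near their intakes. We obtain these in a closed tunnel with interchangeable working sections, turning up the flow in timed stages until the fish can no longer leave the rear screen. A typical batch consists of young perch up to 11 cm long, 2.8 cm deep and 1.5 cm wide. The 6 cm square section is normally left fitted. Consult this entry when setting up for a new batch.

1. Find the largest animal's frontal area, A = π × depth × width / 4, because it will be the most confined. For these perch, A is 3.3 cm².

2. Fit a section with a side of at least √(A/0.02), here 13 cm, so the fish blocks about 2%. This step matters most. The fitted section gives 9%, which satisfies the traditional 10% limit but can lower speeds by a fifth or more. Fish can restrict their stroke even when the tail has room.

3. If pumping capacity forces a compromise, stay under 5%, here a 9 cm side. Do not count on the solid-blocking formula, because it removes only a small part of the error.

4. Set the screens at least four body lengths apart, here 44 cm, so fish can burst and recover position.

5. Check any compromise against a 2% section with fish of matching size, calibrating both and keeping the protocol identical. These limits come from young carp, and 5% is only a cautious choice.

6. Record overhead video. Repeated surging, or beats that quicken without widening, suggests that more space is needed.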